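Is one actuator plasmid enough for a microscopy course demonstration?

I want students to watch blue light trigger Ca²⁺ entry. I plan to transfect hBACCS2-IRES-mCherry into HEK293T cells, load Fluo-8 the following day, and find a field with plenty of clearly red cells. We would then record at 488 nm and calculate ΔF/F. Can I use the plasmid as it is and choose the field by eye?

Yes to both. Your plan suits these cells.

There is a setting where this approach goes wrong. hBACCS2 works by opening the host's Orai channels, and in the β-cell line HIT-T15 the usable supply limits the response at high expression. After transient transfection with the actuator alone, brighter cells of that line respond less, so choosing by redness favors weak responders. People working with it should put ORAI1 on the same transcript and judge expression levels by the Ca²⁺ signal.

You are using HEK293T, however. Nearly all of those cells respond when they express the actuator alone, and extra ORAI1 adds nothing. Their own channels are sufficient, so the shortage behind the β-cell problem is absent and recloning would gain you nothing. The red signal can do its ordinary job of showing you where the transfected cells are.

Transfect the plasmid you have, load the dye the next day, pick a field of clearly red cells and let the students start the 488 nm recording.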